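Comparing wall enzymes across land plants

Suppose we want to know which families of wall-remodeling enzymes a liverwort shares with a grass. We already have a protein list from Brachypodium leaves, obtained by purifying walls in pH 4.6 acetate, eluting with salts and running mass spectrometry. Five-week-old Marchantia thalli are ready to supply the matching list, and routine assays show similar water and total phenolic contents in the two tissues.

The comparison depends on protecting the liverwort proteins, because oxidized phenolics can bind them and make enzyme families appear absent. Despite its ordinary phenolic content, mature Marchantia browns severely in acidic buffer, even with dithiothreitol (DTT). Gel filtration cannot clear the color afterwards.

Before homogenizing, supplement the buffer with 10 mM tris(2-carboxyethyl)phosphine (TCEP), which works in acid, together with 20 mM DTT and about 1% polyvinylpolypyrrolidone. Restore the pH to 4.6. Lighter extracts are expected, but a gain in identifications is unmeasured, so confirm distinct gel bands before comparing species.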